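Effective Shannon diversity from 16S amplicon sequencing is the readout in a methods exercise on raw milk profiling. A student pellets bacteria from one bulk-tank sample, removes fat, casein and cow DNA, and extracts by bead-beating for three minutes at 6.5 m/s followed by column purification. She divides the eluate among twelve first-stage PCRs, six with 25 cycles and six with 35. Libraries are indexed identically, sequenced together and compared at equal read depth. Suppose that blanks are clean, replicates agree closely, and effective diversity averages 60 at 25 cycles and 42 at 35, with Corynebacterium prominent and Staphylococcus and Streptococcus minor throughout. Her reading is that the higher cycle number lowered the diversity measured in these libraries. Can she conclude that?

Her claim is that cycle number lowered measured diversity in these libraries, so I need something else that could separate the two sets.

I wonder first about extraction. Bead-beating could under-lyse tough cells or shear DNA from fragile ones, and removing fat, casein and cow DNA could lose some bacteria. That might affect how prominent Corynebacterium looks against Staphylococcus and Streptococcus. But all twelve PCRs came from one eluate, so any such distortion was fixed before the split. It can't produce a difference between the arms by itself.

Could low template input make the aliquots differ by chance? That would scatter the replicates, whereas six per arm agree closely around means 30% apart. Reagent contamination could matter more at 35 cycles, but the blanks are clean. Identical indexing, joint sequencing and equal read depth deal with the obvious downstream differences.

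What about chimeras and polymerase errors? Extra cycles should add spurious variants, tending to raise diversity rather than lower it. In any case, those artifacts would themselves be consequences of cycle number. A fall is also physically plausible, since small differences in amplification efficiency compound over additional cycles and make abundances less even. Her data don't establish that mechanism, but she isn't claiming one.

Finally, these are technical replicates of a single milk sample. They wouldn't establish a general effect across herds, or show that 60 is the milk's true diversity. Her statement concerns only these libraries, though, and the individual PCR is the right replicate for that.

I find no competing explanation that survives. Yes, she can conclude that using 35 rather than 25 cycles lowered the effective Shannon diversity measured in these libraries, from 60 to 42.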